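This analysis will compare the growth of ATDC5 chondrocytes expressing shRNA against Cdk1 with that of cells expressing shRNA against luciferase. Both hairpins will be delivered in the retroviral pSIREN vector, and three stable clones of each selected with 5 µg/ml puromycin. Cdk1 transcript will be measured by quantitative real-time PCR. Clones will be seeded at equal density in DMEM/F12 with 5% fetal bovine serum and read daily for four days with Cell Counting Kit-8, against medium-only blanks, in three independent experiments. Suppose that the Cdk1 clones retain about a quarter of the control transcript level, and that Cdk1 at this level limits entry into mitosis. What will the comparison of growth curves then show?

If I imagine this giving the wrong answer despite good knockdown, clean blanks and healthy luciferase controls, I end up at the conversion of colour into cell number. CCK-8 measures reducing activity, and a cell waiting in G2 keeps accumulating cytoplasm and mitochondria. Cdk1-depleted cells could therefore divide less while each makes more formazan, and none of the planned controls would show it.

How much could that hide? To erase the difference, signal per cell would have to keep rising throughout the assay, doubling for every division lost. That can happen after acute arrest, but these clones have already been expanded for weeks with reduced Cdk1, so their size distribution should be fairly settled. Larger cells would mainly multiply the signal by a constant. They could start above the controls, but would still show a smaller fold increase. Some ongoing endoreduplication might narrow the gap, though I doubt it would close it.

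I also wonder whether stable hairpin expression or clone picking could produce a difference unrelated to Cdk1. The luciferase clones share the vector, puromycin selection and hairpin burden, and chance would have to favour the controls across three clones per group. An off-target effect of this particular sequence remains possible, and a second hairpin or rescue would address it, but limited mitotic entry already supplies a direct reason for slowing. Selection is more likely to favour clones that tolerate the knockdown, softening the effect.

I expect the Cdk1 clones to grow more slowly than the luciferase clones, with curves that are close early and separate over days two to four, provided the controls remain below confluence and assay saturation. I would compare fold increases from each clone's first reading, bearing in mind that CCK-8 may somewhat understate the deficit in cell number.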